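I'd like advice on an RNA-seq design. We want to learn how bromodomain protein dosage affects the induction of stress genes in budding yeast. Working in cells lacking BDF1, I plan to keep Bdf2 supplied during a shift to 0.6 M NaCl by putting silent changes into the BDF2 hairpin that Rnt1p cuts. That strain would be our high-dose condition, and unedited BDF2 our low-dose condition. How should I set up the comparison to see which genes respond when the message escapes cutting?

Change the high-dose strain before you make libraries. Use the in-frame deletion of four codons at the hairpin tip, which substantially rescues cells lacking BDF1 in 0.6 M NaCl.

The silent edit leaves no detectable cleavage product, but it creates a 3′ splice site that the cell uses, and it rescues growth less. The likely reason is that extra transcripts enter spliceosome-mediated decay. Your high dose could therefore be lower than intended, and responsive genes could look indifferent.

Grow the unedited and deletion strains together, confirm rescue, and collect matched samples before and after adding salt. Compare each gene's induction between them. Measure Bdf2 protein in the same cultures, since dosage is your variable. The deletion might alter the protein's stability or activity, so report expression differences as effects of that allele, alongside the measured levels.

Don't try to repair the silent allele by mutating the upstream 5′ splice site. That blocks a second decay route, so the contrast would no longer isolate cleavage. Build the libraries around the deletion and its unedited parent.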